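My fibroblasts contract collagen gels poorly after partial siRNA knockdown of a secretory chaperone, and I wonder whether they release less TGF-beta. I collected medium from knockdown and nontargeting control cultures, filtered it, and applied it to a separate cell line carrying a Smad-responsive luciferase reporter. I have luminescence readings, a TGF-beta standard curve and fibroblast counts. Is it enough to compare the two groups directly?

Yes, compare them directly. A reporter can distort a partial knockdown when both are in the same cells, where an otherwise harmless construct may push a weakened process into failure. Your reporter is in separate cells that only received the medium, so the fibroblasts developed their phenotype without it.

Subtract the fresh-medium blank, convert readings within the standard curve's range to concentrations, and normalize to fibroblast number. Compare across independent transfections, and confirm specificity with a TGF-beta neutralizing antibody. Untreated medium measures active TGF-beta, so activate an aliquot if you also want the total.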